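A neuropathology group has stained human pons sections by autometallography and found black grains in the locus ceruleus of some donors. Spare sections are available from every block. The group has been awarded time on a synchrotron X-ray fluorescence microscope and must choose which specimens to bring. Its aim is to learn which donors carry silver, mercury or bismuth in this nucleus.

Bring adjacent sections from stained and unstained donors alike. Autometallography detects minute amounts, but only of reactive inorganic deposits, whereas X-ray fluorescence responds to an element in any chemical form. Limited experience with ablation mapping suggests that half or more of unstained cases may contain metal here, usually silver, so check that fraction in your own scans. Sparse deposits can also stain without mapping, and neither technique should select specimens for the other. Where both are positive, attribute grains to silver only if potassium cyanide pretreatment, performed under cyanide safety procedures, abolishes staining in a neighboring section.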